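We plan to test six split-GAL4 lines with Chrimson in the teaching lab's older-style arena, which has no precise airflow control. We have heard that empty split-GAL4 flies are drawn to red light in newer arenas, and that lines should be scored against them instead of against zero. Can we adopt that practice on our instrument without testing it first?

Yes, adopt the comparison now, but measure your own baseline as you go. The attraction is established for one empty split-GAL4 genotype with Chrimson, in walking, retinal-fed females under 617 nm light with controlled airflow. Expect it to be weaker in an older arena, although airflow may not be the reason.

1. Cross empty split-GAL4 and all six lines to one Chrimson stock. Empty conventional GAL4 is no substitute, because it lacks the attraction and can make neutral neurons look attractive.
2. Interleave the control with the lines in this arena. This matters most, because a baseline borrowed from another instrument may be wrong. Use groups of 20 females aged 3–7 days, with matched rearing, retinal feeding and illumination.
3. Allow 30 seconds each for acclimation, light in two opposite quadrants, rest, and light in the other pair. The swap cancels positional bias, but attraction follows the light.
4. Calculate PI = (flies in light − flies in dark) / total flies. Average the last five seconds of both lit periods, so that each group supplies one value.
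5. Calculate ΔPI = mean line PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n counts groups. Correct for six comparisons to limit chance hits.
6. Retest hits with other drivers, and inspect the brain and nerve cord for off-target expression, because drivers for one cell type can disagree.
7. Run each hit and the control with and without retinal. A line at zero beneath a positive control may drive avoidance or merely lack that stock's bias. If the gap is just as large without retinal, suspect a stock difference and try another driver first.

A control that sits at zero will simply give about the same answer as testing against zero. Include it from the first session and report every line relative to it.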